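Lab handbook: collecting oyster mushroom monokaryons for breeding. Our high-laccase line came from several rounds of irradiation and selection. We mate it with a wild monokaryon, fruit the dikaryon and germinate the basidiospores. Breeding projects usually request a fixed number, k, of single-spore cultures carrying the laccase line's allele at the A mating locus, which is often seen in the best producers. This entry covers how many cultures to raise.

1. Do not assume half will qualify. Irradiated lines can carry rearrangements and harmful mutations that kill spores and deplete linked alleles, however randomly you pick.
2. Type 50–100 unselected viable cultures from this cross to measure the wanted fraction, p. The best producers cannot supply it, because an allele can be enriched among them yet scarce overall.
3. Raise the smallest n satisfying np − 1.645√(np(1−p)) ≥ k − 0.5, which gives about 95% assurance. If p is a quarter, you need roughly double the usual number.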